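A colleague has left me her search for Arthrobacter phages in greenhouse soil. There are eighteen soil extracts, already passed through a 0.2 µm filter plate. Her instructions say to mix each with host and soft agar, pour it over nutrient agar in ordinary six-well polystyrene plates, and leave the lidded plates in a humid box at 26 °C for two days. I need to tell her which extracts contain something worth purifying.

Soft agar under a loose lid makes me pause, because that combination can fail in membrane-bottom wells left standing on a sample. There, a tiny culture can dry or drain, and adhesive film is needed to preserve recovery. These six-well plates have solid bottoms, however. Nothing can drain, and each overlay lies on millilitres of agar in humid air. This is a normal plaque assay, and the normal lids will do.

I will follow her instructions, giving extract and host about fifteen minutes together before adding soft agar cooled to roughly 45 °C. One well will get buffer in place of extract so that I can judge the lawn, and another will get a known phage. Once the overlays set, the plates go into the box.

I will inspect them on both days. Any completely cleared well gets repeated with diluted extract, and any distinct plaque gets picked and replated to confirm that it propagates. I will report blank wells as having no phage detected on this host in the volume plated.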